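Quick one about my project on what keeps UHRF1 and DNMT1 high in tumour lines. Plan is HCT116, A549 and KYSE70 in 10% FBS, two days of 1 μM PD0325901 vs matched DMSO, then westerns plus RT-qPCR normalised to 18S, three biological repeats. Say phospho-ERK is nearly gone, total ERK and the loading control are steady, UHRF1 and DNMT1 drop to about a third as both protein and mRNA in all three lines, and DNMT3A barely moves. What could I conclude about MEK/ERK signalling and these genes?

The obvious reading is that these cells need MEK/ERK activity to keep UHRF1 and DNMT1 high. Losing phospho-ERK with total ERK steady shows that the drug did its job, and the matching falls in mRNA and protein suggest that lower transcript levels account for most of the protein loss. DNMT3A and the loading control holding steady argue against a general collapse in expression.

What could undo that is PD0325901 lowering both genes through some other target, since everything rests on one compound. But it binds an allosteric pocket beside the ATP site of MEK1/2, which makes it far more selective than a typical ATP-competitive inhibitor. A dose of 1 μM is more than you need to block MEK, but it is an ordinary working concentration in serum. For the attribution to be wrong, a second target would have to cause a threefold drop in all three lines while the near-complete loss of ERK activity contributed little. That is a stretch, particularly as ERK drives cyclin D and E2F activity, and both genes are E2F-responsive, so a fall is just what the intended action predicts. Trametinib or an ERK inhibitor would be routine confirmation for a paper, and I would expect the same result.

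So the obvious reading holds. You could conclude that MEK/ERK signalling sustains UHRF1 and DNMT1 mRNA and protein in these colorectal, lung and oesophageal lines, with roughly two thirds of their expression lost after two days of inhibition, while DNMT3A is largely independent of the pathway over that period. That statement covers regulation by any downstream route, including ERK's effect on the cell cycle, and it is a sound basis for working out the mechanism next.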